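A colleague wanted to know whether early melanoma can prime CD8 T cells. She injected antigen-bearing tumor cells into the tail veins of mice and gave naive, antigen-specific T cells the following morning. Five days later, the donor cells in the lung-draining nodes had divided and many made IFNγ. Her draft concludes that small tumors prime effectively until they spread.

That conclusion rests on the one time point probably boosted by injection debris. Once lung nodules establish, expect T cells to recognize antigen yet mostly fail to make IFNγ, even when the tumor is stable and the node is clear.

She should compare transfers on days 1, 7 and 14, including unchallenged mice and a stable, noninvasive line. Each needs CD69 staining at 24 hours, peptide-restimulated IFNγ at five days, and nodal tumor PCR at transfer and harvest. Preserved CD69 with little IFNγ in clear nodes would overturn her claim. Findings differ between laboratories, so her own model must decide.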